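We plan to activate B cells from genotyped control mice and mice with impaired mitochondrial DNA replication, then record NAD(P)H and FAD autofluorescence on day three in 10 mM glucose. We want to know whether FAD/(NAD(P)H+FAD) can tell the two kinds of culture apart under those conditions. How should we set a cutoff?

You are comparing cells with a long-standing fault against healthy ones, where rules learned from brief inhibition can fail, probably through compensation. Acute respiratory block lowers this ratio, yet activated mutants like yours can retain near-resting NAD(P)H and score higher than controls. Reports are mixed, so check that before ever making a claim about respiration.

Your question, though, is only whether two known groups separate, and a gap in either direction serves equally well. Proceed as for any classifier. Calculate each culture's ratio from median intensities, let a training set of mice determine the cutoff and which side is mutant, and then count correct calls on mice that you held back.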